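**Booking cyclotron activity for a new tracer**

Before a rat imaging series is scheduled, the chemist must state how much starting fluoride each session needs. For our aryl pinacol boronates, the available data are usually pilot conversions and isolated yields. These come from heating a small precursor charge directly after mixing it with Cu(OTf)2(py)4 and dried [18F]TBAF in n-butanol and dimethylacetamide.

Dividing the required dose by the pilot yield is usual, but it may nearly double the booking, because mixing everything together can depress conversion.

1. Repeat the pilot, stirring fluoride and copper alone for 5 minutes at room temperature. This may let them form a complex.
2. Add boronate afterward and heat, since earlier addition removes that opportunity.
3. Replicate both sequences, because the supporting evidence is slight.
4. Book the required activity divided by the better isolated yield, uncorrected for decay, to cover synthesis losses. Allow for further decay before injection.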